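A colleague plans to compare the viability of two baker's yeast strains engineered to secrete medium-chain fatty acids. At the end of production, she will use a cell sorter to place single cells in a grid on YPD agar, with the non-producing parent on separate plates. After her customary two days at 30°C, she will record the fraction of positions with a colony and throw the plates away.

The grid gives her a known number of deposited cells, but the plan assumes that a position empty on day two will stay empty. Some E. coli that overproduce fatty acids reportedly continue to form colonies for about five days on LB shifted to room temperature after one night, while a close relative needs only two. That does not establish a delay in yeast, but it makes a check worthwhile, and she will have to find her own endpoint.

She should score the grids as planned and then keep them, along with the parent plates and a plate that received no cells. With the agar protected from drying and the temperature unchanged, she can inspect the empty positions every day or two. If hardly any fill in for any strain, her usual reading is adequate. Otherwise, she should continue until every strain stops gaining colonies and divide the final number by the cells deposited. Slow emergence should not itself count as poor survival.

My recommendation is to run the sort as designed and keep the plates until the scores are stable.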